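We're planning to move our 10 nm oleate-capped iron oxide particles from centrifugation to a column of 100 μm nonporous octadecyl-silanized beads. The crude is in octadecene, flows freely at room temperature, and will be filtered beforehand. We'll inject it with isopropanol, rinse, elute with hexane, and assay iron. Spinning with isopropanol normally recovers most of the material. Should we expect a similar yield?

Blockage by reaction debris is the obvious worry, and your filtration deals with it. I'm less comfortable with carrying a yield over between devices that collect by different forces. Sedimentation benefits when the mother liquor dissolves and the solids clump. Collection by wetting needs that liquor to survive as a separate layer, because it is what ties the solids to the packing.

For CdSe/ZnS dots on these beads, ethanol loading depletes the octadecene layer and makes aggregates that fail to attach. Isopropanol probably behaves likewise. Iron oxide hasn't been tested, but I suspect you'd see brown flow-through and a lower yield, and might decide that the beads don't suit your particles.

Try loading with methanol, whose immiscibility with octadecene should let the particle-laden oil spread on the glass. Shake crude and beads with each alcohol in separate vials, and look for brown-coated beads under clear liquid, as opposed to loose flocs or droplets. If methanol passes, condition and load with it, starting at 2 mL of crude per 24 mL column. Find the volume that washes out 99.5% of a dye pulse and rinse with twice that much methanol. Keep ethanol, the better extractant, for a final rinse a quarter as long, and assay iron in the waste as well as the hexane.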